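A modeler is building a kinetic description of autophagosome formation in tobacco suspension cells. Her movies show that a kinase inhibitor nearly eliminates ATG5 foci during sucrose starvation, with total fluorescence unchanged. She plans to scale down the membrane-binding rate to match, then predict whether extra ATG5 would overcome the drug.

The prediction depends on which rate changed. Write total ATG5 as F + U + S, for visible foci, undetected membrane-bound protein and soluble protein. Movies measure F, whereas membrane association is F + U. Thus F can vanish while association rises.

Estimate F + U by pelleting membranes from identically treated cells and immunoblotting, checking for aggregates by flotation. Calculate R = (pellet ATG5/membrane marker) with drug ÷ the same ratio with vehicle. Only R below one, with steady totals, supports weaker binding or retention. Otherwise, model a later block, measuring ATG8–PE separately to decide whether lipidation is affected.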